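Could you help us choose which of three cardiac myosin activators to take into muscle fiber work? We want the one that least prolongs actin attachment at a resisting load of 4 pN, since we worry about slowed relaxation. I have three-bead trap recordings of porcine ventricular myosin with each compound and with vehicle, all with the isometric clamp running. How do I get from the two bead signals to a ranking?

Your ranking needs intact lifetimes. With the clamp on, bead covariance can jump to its unbound level for a few milliseconds while myosin holds on. Taking those jumps as releases caps apparent lifetimes, so a compound that greatly prolongs attachment could look harmless.

Detect candidates as covariance excursions from the unbound peak to the bound peak and back, using an 8–15 ms window. Next, join consecutive candidates if less than two windows separate them and the steered motor bead's force never regains its unbound baseline in between. Require both, or you will swallow real rebindings.

Only afterward should you drop events shorter than two windows. Measure load against the baseline following the final release, trimming 2 ms from each end of the event. Fit rate against load, allowing for the duration cutoff, and rank by lifetime at 4 pN.

How often these jumps occur is not established, so check the joins by eye for each compound and report the fraction joined. See whether the order survives different gap limits and no joining.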